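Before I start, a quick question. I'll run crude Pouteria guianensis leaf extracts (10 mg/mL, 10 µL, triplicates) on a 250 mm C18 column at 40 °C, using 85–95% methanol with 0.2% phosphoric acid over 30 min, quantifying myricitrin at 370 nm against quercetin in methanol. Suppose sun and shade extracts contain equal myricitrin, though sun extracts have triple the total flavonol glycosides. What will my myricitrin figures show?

Equal myricitrin should give equal peak areas, provided the peak contains only myricitrin. So I need to think about where it elutes. It is myricetin with a rhamnose attached, a fairly polar molecule that typically comes off C18 at roughly 35–50% methanol. Your gradient starts at 85%, where it will hardly be retained at all. Assuming a 4.6 mm column at 1 mL/min, it should emerge at or just after the solvent front, at roughly three minutes.

The other flavonol glycosides will do the same. The long column and shallow gradient won't help, because these compounds will have left before the gradient reaches them, and the acid only keeps them un-ionised.

Would the detector tell them apart? No, because myricetin, quercetin and kaempferol glycosides all absorb appreciably at 370 nm. You would integrate one early peak or a crowded cluster containing most of them. It could look sharp and give excellent triplicates. The quercetin standard just converts that combined area to a concentration, and the error won't cancel between groups, since the sun extracts contain much more of the interfering material.

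To separate them, I'd start at around 20% methanol with the same acid and rise to about 70% over 30–40 minutes, followed by a strong wash. Dissolve the samples in something close to the starting solvent if solubility allows. Locate myricitrin with an authentic standard, and check that its peak is pure in both kinds of extract, ideally by LC-MS with formic acid replacing the phosphoric acid.

As planned, your figures will overstate myricitrin in both groups and make the sun extracts look richer, probably approaching threefold, depending on the mixture and what else absorbs at the front. That difference would reflect total flavonol glycosides, even though the myricitrin contents are identical.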